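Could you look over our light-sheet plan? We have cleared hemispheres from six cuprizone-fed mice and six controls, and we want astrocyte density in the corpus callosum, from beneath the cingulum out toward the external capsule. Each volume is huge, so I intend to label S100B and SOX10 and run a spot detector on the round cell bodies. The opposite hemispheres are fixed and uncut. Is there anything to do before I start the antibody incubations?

First find out how many astrocytes S100B labels in that lateral territory. It can miss roughly a third there, although it labels nearly all GFAP-positive cells at the demyelinating midline. No spot detector can recover them, and a change in their share could pass for a change in density.

Section the spare hemispheres from both groups at matching positions and stain for GFAP, S100B, SOX10 and DAPI. Among SOX10-negative cells, tally GFAP only (G), S100B only (S) and both (B). Coverage is (S+B)/(G+S+B) for S100B and (G+B)/(G+S+B) for GFAP. Both are upper bounds, since doubly negative astrocytes stay invisible. Published evidence is thin, so let your own tissue show which marker is high and similar across groups.

Expect to prefer GFAP in the demyelinated tissue. In that case, add a nuclear dye, segment nuclei in three dimensions and score a surrounding shell, requiring signal continuous with a soma or emerging processes. Check subvolumes from each group against blinded manual counts. Report GFAP-positive astrocytes, and confirm any difference with locally validated ALDH1L1, because reactivity raises GFAP.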